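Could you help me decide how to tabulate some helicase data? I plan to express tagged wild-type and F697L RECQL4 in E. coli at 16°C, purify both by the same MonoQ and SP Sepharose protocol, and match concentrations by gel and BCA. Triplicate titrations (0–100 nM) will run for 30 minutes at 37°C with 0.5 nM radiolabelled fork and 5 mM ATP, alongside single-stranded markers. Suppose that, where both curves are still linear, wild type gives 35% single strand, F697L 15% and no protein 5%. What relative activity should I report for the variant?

Report F697L as having about 33% of wild-type activity, a roughly threefold reduction. Subtract the no-protein background from both values first: (15 − 5)/(35 − 5) = 0.33. Dividing the raw percentages would give 43% and overstate the variant's activity.

The ratio is meaningful because you are comparing equal protein concentrations where both responses are linear. Could the purification account for the gap? The variant preparation would have to lose about two-thirds of its activity through handling alone, or a contaminant would have to supply most of the wild-type signal while largely missing from the variant. With the same expression conditions, the same two columns and a gel check of both proteins, nothing here suggests either, and the substitution is the reasonable explanation.

For the table, use the whole linear range by fitting background-corrected percentage unwound against concentration and dividing the variant's slope by the wild-type slope. List wild type as 100% and F697L as about 33%, with errors propagated from the triplicates and the number of preparations in the legend.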